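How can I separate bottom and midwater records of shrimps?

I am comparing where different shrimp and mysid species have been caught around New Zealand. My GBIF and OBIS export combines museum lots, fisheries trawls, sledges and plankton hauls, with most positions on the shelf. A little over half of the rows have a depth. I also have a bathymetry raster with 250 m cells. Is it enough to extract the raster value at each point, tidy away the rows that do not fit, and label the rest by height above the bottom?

Most people delete every row deeper than its cell, but that treats a slight mismatch as proof of a bad record. With shelf-heavy data, be prepared to lose about half of the rows with depths, and for as little as a twentieth of what remains to be benthic. Bottom catches have no margin for errors in position, depth or bathymetry, and all species from one haul fail together. That explanation is plausible, though untested.

I would proceed as follows.

1. Pick an ecologically sensible contour, say 500 m. Exclude rows that report a greater depth but plot on its shallow side. Expect a fraction of a percent to go. This cannot find errors within a zone, so always report it separately from the cell comparison.
2. Give rows without depth a zone from their coordinates, and mark them. They remain useful for richness and coverage.
3. For the others, take d = catch depth − raster depth, with both positive downward. Set t from the stated depth accuracy. Label d < −t planktonic, |d| ≤ t benthic, and d > t below the seafloor. Tally coastal points with no cell separately.
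4. Try this on a random sample first. Results are mixed between labs, and your region and taxa may behave differently.
5. Leave below-seafloor rows out of the habitat comparison, but retain them in the file. Map them and tabulate them by source, station, decade and zone. Small excesses suggest a resolution mismatch, while large or constant ones suggest metadata trouble.
6. Vary t and report the counts. Do not assume that widening it will rescue most rows. Coordinate uncertainty is often missing, too, which makes mismatches harder to diagnose.
7. See where your known bottom-living shrimps land. These labels describe sampling position rather than ecology, and losing bottom catches could make a species appear to favour midwater.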